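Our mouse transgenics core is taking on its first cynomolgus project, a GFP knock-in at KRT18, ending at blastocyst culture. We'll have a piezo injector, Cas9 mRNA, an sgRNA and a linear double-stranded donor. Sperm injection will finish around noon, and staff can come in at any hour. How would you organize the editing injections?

Best answer: Changing species puts your usual timing in question. A good injection window reflects the internal state of the cells, which can differ between animals at the same visible stage.

Keeping the mouse 2-cell habit would probably waste oocytes. Monkey knock-in is far lower at two cells than in zygotes, and chasing their later genome activation to four cells lowers it further. The explanation is unknown and the evidence narrow, so take this as a working default.

Have someone at the microscope from about 6 pm, and give each zygote 1–3 pl when it shows two pronuclei. Per microlitre, use 100 ng Cas9 mRNA, 50 ng sgRNA and 100 ng donor. Look for your extra efficiency in temporary POLQ knockdown, which reduces competing end joining: add 100 ng CasRx mRNA and 50 ng each of three or four POLQ guides per microlitre.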